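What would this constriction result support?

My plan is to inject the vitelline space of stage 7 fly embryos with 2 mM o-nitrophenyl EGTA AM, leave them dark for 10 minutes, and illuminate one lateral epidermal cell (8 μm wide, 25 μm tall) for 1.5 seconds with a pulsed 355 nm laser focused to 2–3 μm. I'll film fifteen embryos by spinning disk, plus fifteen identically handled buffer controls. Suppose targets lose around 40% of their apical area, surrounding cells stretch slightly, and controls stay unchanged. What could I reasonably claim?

If my interpretation proved wrong despite clean controls, the fault would have to involve the compound, because identically illuminated buffer embryos already show that injection and light alone do not cause constriction.

That points me to photolysis, which yields nitroso by-products as well as free calcium. Could these injure the cell and make it shrink? They would have to cause substantial damage after one brief exposure in a small fraction of the cell's volume, despite dilution and scavenging by cellular thiols. Calcium release is this reagent's established action and a well-known trigger of actomyosin contraction, so I find it much likelier. Recovery without extrusion would make injury less likely still.

I also wonder whether the neighbours are being activated, since the beam spreads along a cell 25 μm tall. However, the focus sits well within the 8 μm apex, and intensity falls as the beam widens. Enough spillover to matter should produce a constricting patch. Slightly stretched neighbours instead fit one cell pulling on those attached to it.

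I could reasonably claim that local photolysis of the calcium cage is sufficient to induce about 40% apical constriction in a targeted lateral epidermal cell, with single-cell precision in the response, most likely through released calcium. The stretching is consistent with mechanical coupling to its neighbours. I would need calcium imaging to describe the transient, and further perturbations to claim myosin dependence or a role for calcium in normal constriction.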